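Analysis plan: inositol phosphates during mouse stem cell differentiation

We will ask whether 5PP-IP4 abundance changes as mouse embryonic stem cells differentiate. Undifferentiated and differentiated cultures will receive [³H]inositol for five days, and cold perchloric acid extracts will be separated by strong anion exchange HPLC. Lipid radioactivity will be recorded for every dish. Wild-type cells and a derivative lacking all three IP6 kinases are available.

Both genotypes will be labeled in parallel at each stage, in at least three experiments. Wild-type peak area alone could overstate 5PP-IP4, because another compound appears to share its retention time. Discarding the peak would also be wrong, since most of it can require IP6 kinases under ordinary culture conditions.

1. We will verify that the mutant lacks detectable IP7 and IP8.
2. Standards will locate 5PP-IP4 and the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak. Fractions will be narrow enough to give each its own integration window. Kinase deletion can raise the earlier peak while sharply lowering the later one, so a shared window would conceal the decrease.
3. Each area will be divided by its sample's lipid counts.
4. For each stage and experiment, R will be the mutant value divided by the wild-type value at the 5PP-IP4 position. We will compare stages using the wild-type value multiplied by (1 − R).

Residual signal will be listed as unidentified. If deletion increases that material, our estimates will be too low. The expected pattern rests on one human line, so R must be measured in these mouse cells.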